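Magnesium works just as well. That detail stays with me from my reading on a transporter in negatively charged vesicles, which stops in low-salt buffer without calcium and so looks calcium-regulated. Probably the membrane simply needs divalent ions. Taking an ingredient away entirely tests everything it does, including what any similar substance would do.

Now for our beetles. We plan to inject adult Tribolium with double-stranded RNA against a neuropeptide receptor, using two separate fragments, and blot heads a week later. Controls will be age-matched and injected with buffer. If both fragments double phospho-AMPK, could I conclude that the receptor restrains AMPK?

Buffer removes the entire agent, whereas I care only about its sequence, so any generic response would pass for a specific one. The receptor RNA is my calcium, and I have no magnesium. Both fragments could agree just because both are double-stranded RNA, and I would invent a function for the receptor.

In Drosophila neurons, a targetless hairpin can raise head phospho-AMPK roughly two- to threefold, perhaps through the RNAi machinery. Driver-only flies, undriven flies and a second hairpin cannot exclude it. That is only grounds for suspicion in beetles, but enough to leave a doubling inconclusive. I'll inject GFP RNA of equal length and amount, include two unrelated targets, and blot them all together. I'll credit the receptor only if its knockdown stands clearly above those controls.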